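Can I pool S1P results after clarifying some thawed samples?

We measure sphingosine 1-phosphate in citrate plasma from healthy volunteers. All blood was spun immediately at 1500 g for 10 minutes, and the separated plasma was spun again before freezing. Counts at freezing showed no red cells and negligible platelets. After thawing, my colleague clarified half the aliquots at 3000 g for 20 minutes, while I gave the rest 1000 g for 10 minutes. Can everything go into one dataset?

Best answer: Pool the results as measured, with no conversion factor. Your counts at freezing settle the question, because neither clarification spin had an appreciable number of cells to act on.

Spin settings matter when cells are still in the tube. Gently spun blood leaves platelets in the plasma, and their stored S1P inflates the reading. A spin of 1000–2000 g for 10 minutes can remove that excess, provided counts show that the platelets really are gone. Taking citrate blood to 2000 g or more for 20 minutes can then push S1P slightly back up, possibly because packed erythrocytes release it. That explanation is unproven and laboratories report mixed results, so check with split blood and platelet counts if you ever change your first spin.

Your colleague's settings resemble that harder protocol, but the red cells had already been removed, and every sample had the same whole-blood spin. Review your usual assay controls, treat citrate dilution identically throughout, record the clarification settings and analyse the samples together.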